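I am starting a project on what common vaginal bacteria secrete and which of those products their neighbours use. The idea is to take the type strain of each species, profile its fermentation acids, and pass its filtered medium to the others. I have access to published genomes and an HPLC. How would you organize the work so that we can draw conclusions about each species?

Make working pathways your selection criterion, and keep type status for breaking ties. Otherwise, one strain's defect becomes a claim about its species. In Gardnerella vaginalis, type strain ATCC 14018 has a prematurely terminated pyruvate formate-lyase gene and yields no detectable formate. UPII 315-A, like its relatives, secretes formate that a neighbouring anaerobe can use.

List the enzymes behind each acid, compare their genes across the species, and reject candidates with broken reading frames. Then confirm secretion against medium blanks in triplicate two-day anaerobic cultures before transferring any filtrate. Generalizing yields will require additional strains.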